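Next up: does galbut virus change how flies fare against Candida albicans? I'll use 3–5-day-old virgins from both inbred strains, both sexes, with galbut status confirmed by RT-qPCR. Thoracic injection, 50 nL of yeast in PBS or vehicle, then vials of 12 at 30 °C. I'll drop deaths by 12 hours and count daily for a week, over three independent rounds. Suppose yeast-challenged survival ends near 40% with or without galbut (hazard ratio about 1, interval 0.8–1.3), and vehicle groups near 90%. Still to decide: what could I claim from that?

The first thing to weigh is whether you are measuring death from yeast or from the injection. A thoracic wound, 50 nL of fluid and a week at 30 °C can all kill flies, and galbut carriers might tolerate them differently. Your vehicle groups experience all three, though, and survive at about 90% with either galbut status. To hide a meaningful effect, injury deaths would have to differ substantially between groups and offset an opposite difference in yeast deaths. Roughly 10% background mortality against 60% after challenge leaves little room for that. Wounding might interact with infection, but that is part of the injection model in both arms.

Dropping deaths by 12 hours could matter if galbut changed very early susceptibility, because you would then compare differently selected survivors. Deaths that early are mostly procedural, while a dose leaving 40% alive at a week should act over days. Reporting the excluded numbers by group is enough unless they are large and lopsided.

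Pooling could also conceal opposite effects in the two strains or sexes. They would have to balance rather neatly, so that is not the likeliest reading, but show the separate curves and remember that each subgroup estimate is less precise than the overall one.

You could claim that galbut virus had no detectable overall effect on seven-day survival after systemic Candida albicans challenge in young virgin flies of these two strains, at this dose and 30 °C. The challenge clearly worked, and 40% survival left room to see either protection or harm. Your interval argues against more than about a 20% reduction or 30% increase in hazard, which corresponds to roughly 30–48% survival in carriers against 40% in uninfected flies. That is an informative negative result, although smaller effects remain possible and it does not address fungal burden or natural routes of infection.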